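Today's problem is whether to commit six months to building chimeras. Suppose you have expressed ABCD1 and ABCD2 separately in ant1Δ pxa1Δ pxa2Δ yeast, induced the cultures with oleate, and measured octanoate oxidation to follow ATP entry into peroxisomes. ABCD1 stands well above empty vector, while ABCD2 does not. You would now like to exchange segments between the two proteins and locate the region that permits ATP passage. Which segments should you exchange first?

Don't exchange any yet, because you haven't established that ABCD2 lacks the activity. Your cells made oleoyl-CoA from their food. ABCD2 handles that molecule well, and it apparently competes with ATP, with an effect that survives washing. ABCD1 prefers longer chains, so its success says nothing about whether the medium suits ABCD2. Your chimeras might simply map chain-length preference.

Repeat the comparison in cells grown on ethanol. They keep enough β-oxidation for the assay, and removing the competitor matters more than full induction.

First, use a promoter that works without oleate, such as CTA1, and preculture both strains and the vector control for at least a day in selective 0.5% glucose.

Second, grow them overnight at 28°C in 2% ethanol with 6.7 g/L yeast nitrogen base, 1 g/L yeast extract, 25 mM potassium phosphate at pH 6 and supplements. Add no fatty acid, and remember that Tween 80 is an oleate ester.

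Third, wash them into glucose-free 9 g/L NaCl at an OD600 of 1. Dilute tenfold into saline containing 50 mM MES, pH 6, and 10 µM [1-¹⁴C]octanoate, then seal and incubate for an hour at 28°C.

Fourth, stop with perchloric acid and catch the CO₂ in NaOH overnight. Add labelled CO₂ to acid-soluble products, divide by time multiplied by cell number, and compare with the ethanol-grown vector.

Fifth, test the explanation, which rests on intact cells, since a new carbon source also changes expression and metabolism. Adding oleate for ABCD2, or 100 µM C22:0 for ABCD1, to parallel cultures should narrow the gain.

Finally, the case for ABCD2 rests on oxidation, which also needs CoA, so check with a peroxisomal ATeam ATP sensor in MES with 2% glucose. Correct for background, subtract the nonbinding sensor's 527/475 nm ratio from the active sensor's, and verify similar cytosolic ATP with a cytosolic sensor.

If both proteins work on ethanol, as you should expect, there is no missing function for those chimeras to map.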